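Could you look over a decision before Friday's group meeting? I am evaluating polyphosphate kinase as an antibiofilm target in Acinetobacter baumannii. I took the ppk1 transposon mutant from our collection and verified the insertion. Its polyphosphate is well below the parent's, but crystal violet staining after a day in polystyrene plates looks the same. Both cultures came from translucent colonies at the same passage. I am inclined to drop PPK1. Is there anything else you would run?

Keep it for now. This species has two PPK1s, and your result fits loss of PPK1B, which supplies much of the polyphosphate. Losing PPK1A can reduce biofilm while barely changing that pool.

Search your genome by protein similarity and identify which copy you hit. Then assay a mutant of each for both biofilm and polyphosphate, retaining any with normal polyphosphate. Complement any biofilm defect, and test a double mutant if neither shows one. Other groups have had mixed results, so verify this division of labor in your strain before deciding.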